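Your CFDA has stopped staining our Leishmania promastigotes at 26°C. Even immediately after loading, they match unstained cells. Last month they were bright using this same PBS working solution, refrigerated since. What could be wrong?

Your working solution has most likely hydrolysed. CFDA breaks down in PBS, even refrigerated, to carboxyfluorescein, which enters cells poorly.

Make a 10 mM stock in anhydrous DMSO and freeze single-use aliquots at -20°C, dark and dry. Dilute to about 10 µM in PBS just before use, and load washed promastigotes for 20 to 30 minutes at 26°C. Leave out serum, whose esterases cleave the dye outside the cells.

Compare old and fresh solutions on the same culture. If only fresh dye works, you have your answer. If neither does, check motility and repeat with a healthy log-phase culture and an unopened vial, since damp stock also degrades. Fluorescent beads will confirm that the green channel works.

Read promptly or hold samples on ice to slow dye loss.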